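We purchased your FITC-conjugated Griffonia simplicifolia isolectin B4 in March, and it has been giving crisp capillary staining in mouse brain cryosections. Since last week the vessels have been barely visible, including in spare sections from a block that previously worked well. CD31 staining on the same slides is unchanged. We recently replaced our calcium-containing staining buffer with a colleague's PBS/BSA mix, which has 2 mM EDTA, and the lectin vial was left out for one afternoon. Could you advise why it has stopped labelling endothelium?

The most likely cause is the EDTA in your new buffer. Isolectin B4 needs bound calcium to recognise its sugar target, and 2 mM EDTA strips this away. Your CD31 antibody has no such requirement, which explains its unchanged staining. One afternoon at room temperature is unlikely to have harmed the lectin.

1. Return to your original buffer for blocking, staining and washing. Alternatively, use Tris- or HEPES-buffered saline at pH 7.2 to 7.4 with 1 mM calcium chloride, which avoids precipitation with phosphate.
2. Make a fresh dilution from the stock, discarding any prepared in the EDTA mix. Use your previous concentration, typically 5 to 10 µg/ml, for one to two hours at room temperature or overnight at 4°C, in the dark.
3. Stain adjacent sections from your good block in the old and new buffers, using the same vial and imaging settings. Recovery in the old buffer confirms the cause.

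If both remain faint, check that your mountant is around pH 8 or above, as FITC dims in acid, then compare a fresh vial. Bleaching is possible if yours sat in bright light. Should only the fresh vial work, please send us your lot number and the comparison images.

Your faint slides can probably be rescued by washing thoroughly in calcium-containing buffer and restaining.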